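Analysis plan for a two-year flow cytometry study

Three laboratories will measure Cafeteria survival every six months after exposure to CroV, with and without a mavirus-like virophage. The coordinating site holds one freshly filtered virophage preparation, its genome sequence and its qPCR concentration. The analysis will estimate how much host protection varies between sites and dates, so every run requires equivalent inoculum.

Frozen filtrate will not be distributed, because its reported loss of infectivity could masquerade as absent protection. Instead, the virophage will be allowed to integrate, without CroV, into a host free of inducible virophages, and one cloned carrier line will be cryopreserved for all sites. Each run will use fresh particles obtained by CroV induction and a single amplification in unmodified host (virophage multiplicity at most 0.01, CroV 0.1). Because long-term recovery is unproven, runs will enter the analysis only if their inoculum shows CroV-dependent multiplication and matches the banked clone's virophage sequence.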